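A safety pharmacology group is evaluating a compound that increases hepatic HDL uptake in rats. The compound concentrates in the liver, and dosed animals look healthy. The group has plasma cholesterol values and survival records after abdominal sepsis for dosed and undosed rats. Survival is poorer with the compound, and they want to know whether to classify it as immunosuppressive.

Start from how survival arises. It depends on both host defense and adrenal steroids, which rodents make largely from lipoprotein cholesterol. A compound can therefore limit steroid output without entering the gland.

Let S be undosed survival, A the loss from adrenal insufficiency, and M the loss from other mechanisms. In a simple additive model, dosed survival is S − A − M. The existing records reveal only A + M.

Now randomize both groups to glucocorticoid plus mineralocorticoid or to vehicle, using doses established for rats. Suppose replacement removes A and has another effect, D, on all animals. Steroid-minus-vehicle survival is then:

R(dosed) = A + D

R(undosed) = D

Thus A = R(dosed) − R(undosed).

However, D may differ between groups, since steroids can selectively harm animals with adequate hormone. That also makes the subtraction positive, so require R(dosed) itself to exceed zero.

Because steroids directly suppress inflammation, also require reduced cortical Oil Red O area and lower septic corticosterone than in undosed rats. These checks matter because the argument extends limited mouse evidence, and lowering HDL need not deplete adrenals.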